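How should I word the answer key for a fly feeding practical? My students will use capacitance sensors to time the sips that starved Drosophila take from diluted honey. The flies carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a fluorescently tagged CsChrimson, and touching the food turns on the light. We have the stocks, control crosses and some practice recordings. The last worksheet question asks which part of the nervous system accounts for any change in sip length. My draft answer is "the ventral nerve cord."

Give full marks for "the labeled serotonergic population, which includes nerve cord cells and a few SEL and PLP brain cells, whose contributions this experiment cannot separate."

Those transgenes remove most brain expression, but some lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain. Judging by their location, the SEL cells are ones that respond to sugar, which makes them plausible contributors when the food is honey. Your light activates all three groups at once, and the control crosses cannot tell them apart.

Before the class, dissect several flies from the teaching cross and stain for the tag and serotonin. Have students count double-labeled cells in both brain clusters and list every labeled group in their conclusions. Then ask what would justify your original answer. The change in sipping would have to persist after brain expression had been removed and its absence confirmed. Activating SEL cells alone would test the competing explanation.

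Pilot the honey before promising longer sips, since the limited evidence for that effect concerns starved males on sucrose.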